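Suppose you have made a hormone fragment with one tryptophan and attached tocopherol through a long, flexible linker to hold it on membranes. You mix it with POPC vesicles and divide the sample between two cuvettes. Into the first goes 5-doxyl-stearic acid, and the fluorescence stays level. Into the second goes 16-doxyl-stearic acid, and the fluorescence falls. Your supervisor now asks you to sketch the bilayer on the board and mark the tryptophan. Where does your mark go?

Quenching tells you that two groups met, wherever that happened. Here, 16-doxyl has probably snorkeled up to the interface, although that is an inference. A buried tryptophan would usually feel both probes, so these cuvettes supply no depth.

Instead, plot unquenched over quenched intensity against acrylamide concentration, with and without vesicles, and compare emission spectra. Burial flattens that slope sharply and usually shifts emission blueward. Confirm binding separately with di-8-ANEPPS, because unattached peptide looks exposed too. If the peptide binds, keeps most of its slope and emits near 350 nm, mark the surface.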